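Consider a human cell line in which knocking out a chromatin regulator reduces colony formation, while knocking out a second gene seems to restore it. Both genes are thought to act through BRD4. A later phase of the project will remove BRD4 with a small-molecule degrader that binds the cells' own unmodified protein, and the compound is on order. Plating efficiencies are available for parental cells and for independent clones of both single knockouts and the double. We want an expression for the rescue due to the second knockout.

The planned degrader acts on unmodified BRD4, so nothing has been fused to the protein in these cells. To see why that matters, write the colony-forming fraction of genotype g as

F(g) = U(g) + T(g),

where U is the value with native protein and T is any shift caused by a tag. For the first knockout, a, and the double, ab, subtraction gives

F(ab) − F(a) = [U(ab) − U(a)] + [T(ab) − T(a)].

With a fused degron, the last bracket cannot be assumed to vanish. The fusion may lower abundance without induction, and genotypes differ in their sensitivity to that loss. One would then have to measure the protein and score untagged counterparts.

Here there is no fusion and the compound has never touched the cells, so T is zero for every genotype. The ordinary estimate follows directly:

Rescue = F(ab) − F(a).

Use the mean across clones for each term. The standard error is the square root of the sum of their squared standard errors. Credit a clearly positive difference to the second knockout, and compare its single knockout with the parent to see whether the benefit is general.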